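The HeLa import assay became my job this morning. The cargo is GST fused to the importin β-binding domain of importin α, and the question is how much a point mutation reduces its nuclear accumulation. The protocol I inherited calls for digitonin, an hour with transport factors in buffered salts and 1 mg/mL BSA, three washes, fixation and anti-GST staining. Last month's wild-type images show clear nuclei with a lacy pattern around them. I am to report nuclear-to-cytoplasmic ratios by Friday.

The lacy pattern survived three washes, which suggests cargo bound to cytoplasmic remnants. It inflates my denominator and understates import, and the 0.1% BSA evidently is not preventing it.

I will put 0.01% Triton X-100 in the reaction, pipetting 1 µL of 1% stock per 100 µL final volume. My instinct says detergent will make nuclei leak, but that depends on dose. At this level they can still exclude antibodies and concentrate cargo. The rest is 2 µM Ran, an energy-regenerating system and 1 µM each of cargo, NTF2 and importin β1, for 60 minutes at room temperature.

I expect only a small edge over 1% BSA, on slender evidence, so I will image both beside an unblocked coverslip at fixed settings. Duplicates get anti-PARP with no staining detergent, and only a 0.25% Triton control should light up. I will also check a dextran of the fusion's size and run reactions lacking receptor or energy.

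If Triton is cleanest and passes, I will measure at least 30 cells per construct. Leakage would send me to less Triton or 10 mg/mL BSA.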